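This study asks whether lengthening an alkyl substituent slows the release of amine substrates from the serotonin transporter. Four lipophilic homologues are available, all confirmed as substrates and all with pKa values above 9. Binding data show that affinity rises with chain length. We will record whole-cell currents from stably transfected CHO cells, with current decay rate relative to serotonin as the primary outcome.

A quick washout fit could mistake back-diffusion and rebinding for slow release. All recordings will therefore use external pH 5.5 to limit amine entry. Because buffer washout can remain misleading there, primary rates will come from single-exponential fits after switching, within 100 ms, from five to ten times Km into 100 µM cocaine at pH 5.5. Serotonin will be handled identically. This may abolish every difference, and only remaining slowness will support slow release or a slow conformational step. Since laboratories' findings differ, the analyst should verify the effect against paired buffer washouts.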